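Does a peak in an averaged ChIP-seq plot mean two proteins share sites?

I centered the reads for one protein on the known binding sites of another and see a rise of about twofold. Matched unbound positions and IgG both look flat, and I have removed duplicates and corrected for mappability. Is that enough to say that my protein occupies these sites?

No. Binding sites often have chromatin that is recovered unusually well, so a rise of that size can exist before any antibody is added. All your safeguards can miss it.

You need input from the same cells and protocol, sequenced to similar depth and processed identically. Plot ChIP and input at both the bound and unbound positions. In each bin, divide ChIP counts by input counts for each group, then divide the bound ratio by the unbound ratio. Apply Fisher's exact test to the four raw counts. Shuffle the site labels repeatedly, and tighten your threshold if clearly more than 1% of shuffled bins reach P < 0.01.

A final ratio near one means no detectable enrichment beyond input. A larger one may reflect depleted input, so inspect that curve. It may also reflect nonspecific recovery, especially at active promoters, so require either an independent assay or loss of enrichment in knockout cells with the same antibody. Until you have input, call the bump read accumulation of undetermined origin.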